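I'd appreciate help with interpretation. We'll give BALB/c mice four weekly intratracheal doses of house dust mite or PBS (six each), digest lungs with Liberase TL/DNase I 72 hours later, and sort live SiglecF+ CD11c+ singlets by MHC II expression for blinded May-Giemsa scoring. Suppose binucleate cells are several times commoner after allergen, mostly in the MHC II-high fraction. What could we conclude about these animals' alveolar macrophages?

I first wonder whether processing could manufacture these cells. Inflamed lungs yield stickier suspensions, so clumping needn't cancel against PBS, and a macrophage stuck to a dendritic cell could sort as MHC II-high. But to explain a severalfold rise, many pairs would have to pass the singlet gate and then look like one continuous cytoplasm to a blinded scorer. That seems unlikely, and true fusion during a brief digest and sort is less likely still. If anything, singlet gating loses large multinucleated cells and understates the increase.

I also consider eosinophils, which increase after allergen, express SiglecF and can acquire some CD11c. Their lobed nuclei could mislead, but their small size and eosinophilic granules distinguish them on May-Giemsa, so they should contribute little.

I would conclude that repeated house dust mite exposure increases the frequency of binucleate cells among recovered alveolar macrophages, and that binucleation is associated with high MHC II expression. I'd calculate each mouse's overall frequency by weighting the fractions by their abundance. These data wouldn't tell me whether the cells arose by fusion or failed cytokinesis, whether they derive from resident cells or recruited monocytes, or whether they present antigen better.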